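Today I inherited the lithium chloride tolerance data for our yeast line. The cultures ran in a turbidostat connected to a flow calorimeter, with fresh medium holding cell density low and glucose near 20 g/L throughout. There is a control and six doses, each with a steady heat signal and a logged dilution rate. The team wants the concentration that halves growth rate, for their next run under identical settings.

Is one growth rate per dose enough? It can mislead in a batch, where cells use up nutrients and pass through phases with different sensitivities. An early rate may then miss later damage or hide offsetting changes in maximal rate and affinity. For such data I would plot heat flow against cumulative heat and compare both parameters phase by phase.

Here, though, the feed keeps glucose near 20 g/L. These cells never approach exhaustion or move into a later phase, and the next run will hold them in the same state. The measured rate is exactly what the team needs. Cumulative heat would just count elapsed time, with no depletion curve to fit.

I'll do the ordinary analysis. At constant density, specific growth rate equals dilution rate, so I'll average that over each steady stretch, divide by the control value, and fit a dose-response curve against log concentration. After checking that the doses bracket 50%, I'll report the IC50 with its confidence interval, labeled as applying to steady growth in this medium.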